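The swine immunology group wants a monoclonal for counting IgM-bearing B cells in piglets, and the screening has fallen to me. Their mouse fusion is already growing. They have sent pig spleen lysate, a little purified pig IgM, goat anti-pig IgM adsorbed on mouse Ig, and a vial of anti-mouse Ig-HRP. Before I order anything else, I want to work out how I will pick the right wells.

Ordinarily I would build the sandwich and keep the darkest wells, but that could select clones merely for secreting IgM. The goat serum may recognize features common to pig and mouse μ chains, and an IgG-rich adsorbent would hardly remove that activity. Their conjugate would detect whatever mouse IgM the coat caught.

So my order is protein G-HRP, which is blind to IgM, plus F(ab')2 anti-pig IgM, because protein G sticks to undigested goat IgG. I will run this pair next to their reagents, which are less likely to miss a faint IgG. A lysate-only well will reveal any retained pig IgG, which protein G also binds.

I am reasoning from thin evidence on human IgM, so I will first test nonspecific mouse IgM and IgG at culture concentrations, with and without lysate. Coat-dependent IgM signal without lysate would confirm my concern.

After isotyping, I will take lysate-dependent double positives to purified antigen, then compare staining of pig B and T cells. Mouse IgMs will get their own test on directly coated pig IgM.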